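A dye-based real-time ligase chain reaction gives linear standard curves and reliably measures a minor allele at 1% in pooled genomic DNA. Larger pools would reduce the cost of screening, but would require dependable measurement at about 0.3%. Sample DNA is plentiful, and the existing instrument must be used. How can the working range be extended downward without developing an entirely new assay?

First, cut the fluorescence read hold to the shortest your instrument reads reliably. Even above the probes' melting temperatures (Tms), false ligation probably continues, so extra seconds can mask rare alleles.

Then compare no-template and pure major-allele controls. If they cross together, more target should help. Amplify 200 to 500 ng of pooled DNA for 15 to 20 cycles with a proofreading polymerase, and run your LCR on the cleaned, diluted product. Simply tripling genomic input may also suffice.

If the major allele crosses clearly earlier, misligation is limiting, so raise the ligation temperature in 1°C steps and try halving the ligase and probes. Next, shorten one probe per strand to lower its Tm by 3 to 4°C.

Validate with identically processed standards at 0, 0.1, 0.3, 1 and 3%, using eight replicates each, since linearity won't reveal background. If 0.3% still overlaps zero, deplete the major allele with a selective restriction digest or PCR blocker, and recalibrate.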